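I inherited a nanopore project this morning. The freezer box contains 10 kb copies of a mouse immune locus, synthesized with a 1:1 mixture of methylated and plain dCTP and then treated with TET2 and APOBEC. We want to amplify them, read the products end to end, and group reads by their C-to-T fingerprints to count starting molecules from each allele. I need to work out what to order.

My first thought is that a different sequencer changes the preparation, but I still have to get 10 kb of deaminated DNA through PCR. Plain dNTPs could leave me with next to nothing. So I need more 5-methyl-dCTP, because including it again during amplification can rescue these templates. It pairs like C and will not rewrite my fingerprints.

I will order separate nucleotides and a long-range polymerase that handles both template uracil and the analogue. My first mix will have 100 µM methylated dCTP, 100 µM plain dCTP and 200 µM of each remaining dNTP. That ratio is only borrowed from the copying step, and I cannot assume my enzyme will benefit. A matched tube without the additive will tell me. I will check both from cycle 15 to 30 and stop as early as yield permits.

The instrument does raise one issue: artificial methylation may disturb basecalling. I should examine a small run before trusting the clusters, looking for roughly 40–60% cytosine conversion. Then I can count distinct fingerprints per allele.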